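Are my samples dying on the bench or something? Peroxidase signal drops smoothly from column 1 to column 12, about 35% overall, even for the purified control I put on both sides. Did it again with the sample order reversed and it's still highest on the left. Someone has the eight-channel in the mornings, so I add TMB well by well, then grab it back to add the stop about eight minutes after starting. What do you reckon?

Your samples are almost certainly fine, and this is a timing gradient. You add TMB slowly but stop quickly, so the left wells develop longest. If adding TMB takes about three minutes, column 1 gets eight minutes and column 12 just over five, which is roughly your 35%. It also explains why the pattern follows position when you reverse the samples.

Any of these will fix it, in order of preference:

1. Use the eight-channel for both additions, even if that means running after lunch. Start one column every ten seconds, then stop them in the same order at the same pace.
2. Add both TMB and stop with the single channel, one well every three or four seconds to a metronome, so that each gets exactly eight minutes.
3. Skip the stop and read kinetically at about 650 nm, a few columns at a time, comparing the initial linear slopes.

To confirm, run purified control across a whole row with matched timing. It should come out flat. If a slope remains, start from column 12 next time. A flipped gradient points to dispensing, while an unchanged one suggests uneven temperature or the reader. Let the plate and TMB reach room temperature first.

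I'd rerun the affected plates, since any correction would rely on guessed timings.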